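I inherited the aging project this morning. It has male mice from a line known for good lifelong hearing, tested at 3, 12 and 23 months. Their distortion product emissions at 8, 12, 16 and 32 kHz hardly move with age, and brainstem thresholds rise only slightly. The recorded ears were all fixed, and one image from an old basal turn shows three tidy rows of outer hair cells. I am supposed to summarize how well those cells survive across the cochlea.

The only picture comes from the base, and well-hearing mice can lose their apical cells first. I therefore have no anatomy where I most need it. The flat emissions cannot fill that gap, since they can persist with roughly half to three quarters of the local outer hair cells gone. Thresholds may give little warning either. Assuming near-complete survival could put me out by two- to fourfold, although that range comes from a single strain.

I will stain whole mounts at all three ages with phalloidin and anti-myosin VI. I will sample the entire spiral, logging distance from the apex and including all four test places. In each 100 micrometer field I will tally inner and outer hair cells separately, taking extra fields around patchy loss. Survival in percent will be 100 × older density / mean 3-month density for that place in this line.

Then I will plot survival beside amplitude change. A mismatch will send me back to the map and neighboring fields, but confirmed low counts will go into the summary.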